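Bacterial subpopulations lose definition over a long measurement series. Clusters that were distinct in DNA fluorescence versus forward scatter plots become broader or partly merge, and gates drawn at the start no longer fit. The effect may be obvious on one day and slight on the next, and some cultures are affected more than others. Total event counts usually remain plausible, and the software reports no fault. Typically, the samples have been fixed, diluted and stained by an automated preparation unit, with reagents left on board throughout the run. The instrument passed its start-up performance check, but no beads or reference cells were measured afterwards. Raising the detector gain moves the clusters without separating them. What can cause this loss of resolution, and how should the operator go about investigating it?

The likeliest cause is staining drift as reagents age on board, followed by deteriorating fluidics. A start-up check excludes neither, and extra gain cannot help because it amplifies the spread along with the signal.

- Dye can degrade, precipitate or adsorb to tubing, while dosing may drift. Use fresh working solution daily, keep it cool and dark, prime the lines and check delivered volumes by weighing.
- Deposits or bubbles can disturb the sample stream. Clean, rinse and purge the system, use a low flow rate and schedule more washes, each well rinsed.
- Changing cell density, temperature or waiting time can alter fixation and staining, with some cultures more sensitive than others. Keep timings constant and dilute to a consistent cell concentration.
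- Strong cleaner between samples can distort patterns, probably because leftover droplets attack the next sample's cells. If the unit washes with FlowClean, which contains protease and detergent, start at 1% in ultrapure water with two water rinses. Expect a few percent carryover, which stronger solutions do little to reduce.
- Laser output or alignment can drift, particularly as the room warms. Stabilise the temperature and request service if it persists.

The quickest way to separate these is to run beads while the problem is present, before cleaning anything, at the original settings. Compare their medians and CVs with the start-up values. Broader or shifted peaks implicate the instrument: recovery after cleaning and priming indicates fluidics, while no recovery suggests optics.

If the beads are normal, split a batch of fixed reference cells three ways. Stain one by hand with fresh reagents, one by hand with the on-board reagents, and one through the unit. If only the fresh preparation resolves well, replace the reagents. If only the automated one is poor, check dosing, mixing and carryover, then test for cleaner residue by seeing whether a few cycles washed with water alone restore the pattern. If all three are good, examine the affected samples microscopically for clumping and repeat their fixation manually. The change could also be biological, since DNA distributions vary with growth phase.

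For the next series, measure beads and reference cells every 10 to 20 samples, with acceptance limits taken from a good run. Keep spare fixed aliquots for remeasurement, because moving gates cannot recover populations that have merged.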